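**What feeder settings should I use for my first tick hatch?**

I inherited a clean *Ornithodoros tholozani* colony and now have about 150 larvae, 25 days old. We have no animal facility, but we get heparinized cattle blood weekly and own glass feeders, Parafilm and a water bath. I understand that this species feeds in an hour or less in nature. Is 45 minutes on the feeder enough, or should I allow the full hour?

**Best answer:** Neither is likely to work well, because the larvae appear too tiny to attach to the film. Put them straight into the blood and leave them overnight. It sounds like a way to drown them, but most survive, and you can expect to lose roughly one in ten or fewer.

Yours are a suitable age, as the working range is 14–32 days. Pipette 100 µL of that week's blood, checked as *Borrelia*-negative by PCR, into a 1.5 mL conical tube. Add five larvae and stand it in your bath at 35°C. Next morning, draw off the blood, rinse three times with phosphate-buffered saline, and dry them on tissue. Give every swollen larva its own ventilated tube, and keep it dark at 25°C and 80% relative humidity. Any that stay flat can try again next week.

Don't crowd the tubes or shorten the soak to an hour, since neither shortcut has been validated. Try a handful of tubes first, write down the hours, and watch for moults. Save your glass feeders for the nymphs and adults.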